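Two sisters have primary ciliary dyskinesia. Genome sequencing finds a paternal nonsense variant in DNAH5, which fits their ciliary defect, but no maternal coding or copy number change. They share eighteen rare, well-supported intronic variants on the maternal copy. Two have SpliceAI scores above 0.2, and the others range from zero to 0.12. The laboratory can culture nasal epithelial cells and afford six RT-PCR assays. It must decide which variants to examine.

**1. Would lowering the cutoff until six variants pass make a good shortlist?**

No. Variants that disable a branchpoint, the intronic nucleotide used to form the splicing lariat, can receive modest scores or exactly zero. No useful cutoff recovers them all. CADD is an unreliable backup because working branchpoints may be poorly conserved. Keep the two higher scorers, which might cause pseudoexons or other defects, but assess all eighteen separately by position.

**2. How should that separate assessment be done?**

Run BPHunter, or intersect the variants with branchpoints mapped 3–100 nucleotides upstream of acceptors. Include predicted sites, since experimental maps are incomplete. Retain substitutions and deletions affecting the branchpoint or the two bases before it in the direction of transcription, checking every deleted base. With BPHunter, require at least 3 out of 10.

Put whole-motif deletions and changes at the branchpoint or −2 first. Favor an intron's sole branchpoint, followed by the two closest to the acceptor in introns with no more than three. Prefer a full or relaxed consensus match, several supporting sources and little population variation. Move pyrimidine swaps at −2 down slightly, and count conservation only as a bonus.

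Then flag any variant creating an acceptor dinucleotide between the branchpoint and the natural acceptor. Even a weak new site can disturb splicing, and the overlap search will miss it. Confirm that these searches retrieve published examples of both classes.

**3. How should the six assays be used and interpreted?**

Reserve places for both classes without reordering by SpliceAI. The strong phenotype fit and shared maternal inheritance justify giving such candidates the remaining four. Design primers to reveal exon skipping and partial or complete intron retention. Expect many negatives, remembering that nonsense-mediated decay can hide abnormal transcripts. Missplicing alone does not prove pathogenicity, and an empty shortlist does not exclude insertions or distal or newly created branchpoints.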